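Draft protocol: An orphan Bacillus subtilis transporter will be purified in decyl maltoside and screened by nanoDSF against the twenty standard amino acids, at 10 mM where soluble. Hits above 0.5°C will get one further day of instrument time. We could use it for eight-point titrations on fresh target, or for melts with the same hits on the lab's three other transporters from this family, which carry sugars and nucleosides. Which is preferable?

Comments: Up to the follow-up, all the evidence comes from one protein. A compound that stabilizes proteins indiscriminately can pass such a screen, and can pass a titration too, since its effect may increase with dose. The first option could therefore appear to confirm a false substrate.

With detergent-purified mitochondrial carriers, 10 mM glycine or alanine can give a nonspecific 0.5–1°C, enough to cross your threshold. The reason is unknown, so a similar effect in this bacterial family is only a suspicion. Repeatability, resemblance among hits and inactivity of the other amino acids cannot settle it, whereas your second option tests it directly.

1. Put all four transporters in matching buffer, detergent and lipid.
2. Melt each alone and with every hit at 10 and 50 mM.
3. Calculate shifts from each protein's own baseline, with errors from independent preparations.
4. Replace the fixed threshold with this comparison, treating shared shifts as probably nonspecific.
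5. Take hits that are selective for the target into transport assays.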